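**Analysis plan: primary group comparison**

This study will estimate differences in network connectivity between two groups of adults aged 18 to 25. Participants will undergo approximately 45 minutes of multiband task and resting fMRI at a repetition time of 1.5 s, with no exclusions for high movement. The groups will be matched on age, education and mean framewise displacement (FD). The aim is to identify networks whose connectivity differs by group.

The matching uses only one property of motion, its magnitude. Under this type of protocol, that accounts for about half of FD feature variance, so spikiness, frequency content and autocorrelation may remain unbalanced.

Each run will therefore be characterized by FD mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, three Hurst estimates (wfbmesti), and two maximal overlap wavelet measures. These are the fraction of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Participant averages will be standardized and reduced to about five principal components.

Features and components will be tested for group differences and for associations with connectivity beyond mean FD. Each network effect will be reported under mean FD adjustment, with and without the components, because the expanded model has no demonstrated advantage and may remove real group variance.

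Mean FD will be judged adequate where no further association emerges and estimates agree. Effects that change materially will be designated sensitive to motion adjustment.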